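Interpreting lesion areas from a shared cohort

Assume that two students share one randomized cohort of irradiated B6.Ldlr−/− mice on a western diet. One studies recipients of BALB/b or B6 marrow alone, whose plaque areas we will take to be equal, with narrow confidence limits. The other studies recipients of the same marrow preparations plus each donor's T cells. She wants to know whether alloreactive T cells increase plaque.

Most people would compare her allogeneic and syngeneic groups directly. That misleads when baselines differ: BALB/b grafts can give less plaque than separately run B6 grafts, even though BALB/b T cells add plaque. Because labs obtain mixed results, the baseline needs checking locally with concurrent marrow-only groups.

Her partner's mice supply that check. They belong to the same cohort and their plaques match, leaving no gap to mask the T cells' contribution. She should make the direct comparison and read a clear excess in the BALB/b group as alloreactive harm.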